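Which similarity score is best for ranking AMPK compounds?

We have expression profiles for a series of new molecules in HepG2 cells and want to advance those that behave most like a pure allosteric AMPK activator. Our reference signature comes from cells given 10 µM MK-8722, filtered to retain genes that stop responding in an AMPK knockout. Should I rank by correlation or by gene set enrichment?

Expression at 10 µM MK-8722 can reflect mitochondrial impairment as well as allosteric activation. AMP-driven genes pass your knockout filter, so either score could reward compounds that stress mitochondria.

Rebuild the reference first. Titrate 0.1 to 10 µM under your profiling conditions, then take the minimum dose that strongly phosphorylates ACC and raptor without appreciably raising AMPK phospho-Thr172, which flags possible stress. Expect around 1 µM or lower, but trust your blots, since that figure is unvalidated for transcription. Establish each candidate's own window likewise before ranking.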